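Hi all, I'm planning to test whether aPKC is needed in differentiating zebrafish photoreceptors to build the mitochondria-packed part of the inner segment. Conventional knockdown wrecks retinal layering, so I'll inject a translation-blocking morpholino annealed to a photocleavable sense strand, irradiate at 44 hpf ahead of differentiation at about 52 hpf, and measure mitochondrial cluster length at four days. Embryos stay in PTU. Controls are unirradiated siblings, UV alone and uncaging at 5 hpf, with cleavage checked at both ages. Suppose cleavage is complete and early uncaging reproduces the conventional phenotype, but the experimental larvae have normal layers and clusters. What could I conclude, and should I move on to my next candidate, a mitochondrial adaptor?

Until 44 hpf, the morpholino is held by its sense strand and aPKC is translated normally. That is what preserves layering, but it also means that the cells about to become photoreceptors already contain aPKC, concentrated at the apical surface where the inner segment will form. Irradiation stops new synthesis and does nothing to remove that protein. Only about eight hours pass before differentiation begins, and because the cells are completing their last divisions, there is little further dilution. Protein held in apical complexes could persist long enough to build the mitochondrial cluster, even if it has declined by four days.

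Your controls follow the reagent well but do not follow this pool. Complete cleavage at both ages rules out poor light penetration, while unirradiated siblings and UV alone cover leakage and light damage. PTU is shared across groups. Uncaging at 5 hpf shows that the released morpholino works, but it acts before most zygotic protein accumulates and ahead of many divisions that dilute what is there. It cannot show that release at 44 hpf depletes aPKC in time. Normal layers do not settle the matter either, since you would expect them both with a successful late knockdown and with no depletion.

You could conclude only that uncaging at 44 hpf leaves cluster length normal. Before dropping aPKC, immunostain sections from uncaged and unirradiated siblings at about 52 hpf, 72 hpf and four days, and quantify the apical photoreceptor signal. Use an antibody recognising both aPKC paralogues, with early-uncaged embryos as the reference for depletion. A whole-larva western would obscure the small pool that matters.

If the protein is largely gone from the onset of differentiation and stays low, normal clusters argue against a major requirement, and you should move to the adaptor. If it persists or recovers, aPKC remains untested, and the next experiment should inhibit the protein itself, for example with a dominant negative expressed in early photoreceptors.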